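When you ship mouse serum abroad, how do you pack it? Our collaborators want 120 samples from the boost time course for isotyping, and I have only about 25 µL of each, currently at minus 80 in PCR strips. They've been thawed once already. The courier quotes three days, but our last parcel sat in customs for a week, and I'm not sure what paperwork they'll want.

I'd ship on dry ice with a courier that replenishes it during customs holds. Pack for ten days, roughly 20 to 25 kg in a thick-walled, vented shipper, and send on a Monday.

Keep the serum frozen in its strips, since transferring costs volume and another thaw. Check the caps, secure the strips in lidded racks, and seal them in leakproof bags with absorbent and a sample map. If they're irreplaceable, one more thaw to keep back 10 µL is worthwhile, as antibodies tolerate it well. Use small screw-cap tubes in that case.

Have the recipient's broker approve these before dispatch:

- The customs invoice should describe noninfectious laboratory mouse serum for research only, with quantities and a nominal value.
- A signed declaration should state the origin, immunogen and colony health status. Some countries require a veterinary certificate.
- The recipient should obtain any import permit for animal material, a common reason for delays.
- The box and waybill need UN1845 and the dry ice weight, with a Class 9 label on the box. Serum from healthy, uninfected mice normally travels as "Exempt animal specimen."

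Ask whether your institution needs a material transfer agreement, too. Should the parcel arrive thawed but cool, the samples will very likely still be fine for isotyping.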